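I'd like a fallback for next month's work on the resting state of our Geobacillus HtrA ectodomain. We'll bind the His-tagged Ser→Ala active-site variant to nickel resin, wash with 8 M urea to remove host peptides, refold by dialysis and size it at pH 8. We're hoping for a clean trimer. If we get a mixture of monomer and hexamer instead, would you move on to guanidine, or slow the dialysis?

Both options change the handling of an engineered protein while keeping the engineering. If a behaviour comes from the altered sequence, no amount of cleaning can be relied on to reveal what the original does.

Your alanine survives every wash, and in at least one HtrA that substitution makes a monomeric ectodomain purify chiefly as hexamer. The reason is unknown. You could mistake a persistent hexamer for the natural state, and throw away good monomer as misfolded.

Make reversion to serine your fallback, or better, start it now, because the resting state needs to be read from wild type. Keep the tag and boundaries, and purify both proteins without urea. The few Gram-positive ectodomains examined tolerate purification while active and are monomers, so there may be no trimer to recover. Verify full length on a gel and cleavage of β-casein (10 µM each, 37°C), then size the pair at 10, 50 and 200 µM. Wherever they disagree, go with the intact wild type.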